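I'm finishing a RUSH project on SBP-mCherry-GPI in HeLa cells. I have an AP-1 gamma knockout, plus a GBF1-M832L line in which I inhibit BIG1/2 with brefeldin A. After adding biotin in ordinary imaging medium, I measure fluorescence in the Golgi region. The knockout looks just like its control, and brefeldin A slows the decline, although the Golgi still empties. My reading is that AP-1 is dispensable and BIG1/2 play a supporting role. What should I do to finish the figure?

Measure every group again with and without nocodazole. When these factors fail, microtubule-dependent tubules can still remove cargo, apparently unsorted, so your curves may understate one defect and hide the other.

1. Apply 10 µM nocodazole for four hours before release and keep it present. Verify that scattered stacks form and controls still export.

2. In the GBF1-M832L line, whose Golgi resists collapse, add 10 µM brefeldin A with biotin or five minutes later, with cycloheximide present. Include dishes where you wash out brefeldin A after 60 minutes to test reversibility.

3. Image for two hours and mask all stacks using a Golgi marker. Measure arrival separately, since late delivery can resemble slow exit.

4. Fit F(t) = A·exp(−t/τ) + C from the peak, or from the post-washout peak. Where nothing declines, report the fraction retained.

5. Compare τ(perturbed)/τ(control) between microtubule conditions across independent experiments. A larger ratio in nocodazole suggests a bypass. In that condition, expect AP-1 loss to roughly double τ and BIG1/2 inhibition to stop exit until washout.

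6. With microtubules intact, look for excess cargo-bearing tubules, and release VSVG alongside your reporter. Tubules shared by these normally separated cargoes suggest failed sorting even at normal speed. Evidence for mixing rests on few cells, so score plenty of your own.

7. Locate retained cargo with Rab11 and high-resolution imaging, because attached recycling endosomes can fall inside your mask. BIG1/2 inhibition should hold it in the trans-Golgi network, whereas AP-1 loss appears to allow endosome entry but impair detachment.

8. Corroborate the drug with BIG1/2 knockdown. Expect a delay rather than a block, possibly because some protein remains.

Nocodazole is nonphysiological, so describe any defect as a role in microtubule-independent export. It will not tell you what fraction of normal traffic each factor handles.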